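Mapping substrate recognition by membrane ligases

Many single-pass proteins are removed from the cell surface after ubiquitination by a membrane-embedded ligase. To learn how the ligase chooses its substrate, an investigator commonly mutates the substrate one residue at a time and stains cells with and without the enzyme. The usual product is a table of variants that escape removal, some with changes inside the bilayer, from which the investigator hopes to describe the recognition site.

Every substitution removes one side chain and introduces another, and either event can cause escape. Conservative chemistry, retesting and sensitivity to another ligase cannot tell these apart. Before claiming a requirement, therefore, exchange the whole hydrophobic stretch for the same number of valines, retaining its anchors, flanking regions and tail lysines. Check that surface expression is comparable, then measure removal beside wild type. Resistance of this featureless helix supports a need for the native sequence. Normal removal shows that the replaced side chains were unnecessary, and that the point mutants probably obstructed the process.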